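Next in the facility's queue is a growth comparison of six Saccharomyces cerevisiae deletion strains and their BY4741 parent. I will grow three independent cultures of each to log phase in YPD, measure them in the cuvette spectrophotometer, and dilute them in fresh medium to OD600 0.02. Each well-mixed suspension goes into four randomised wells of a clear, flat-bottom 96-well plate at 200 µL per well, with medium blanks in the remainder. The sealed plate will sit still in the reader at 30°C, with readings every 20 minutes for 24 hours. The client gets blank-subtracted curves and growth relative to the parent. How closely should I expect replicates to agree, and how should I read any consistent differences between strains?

Without shaking, my cells will sink within the first few hours, so for most of the run I will be reading through a layer on the bottom of each well. That could mislead me if they gathered in clumps or slid out of the beam. However, BY4741 is essentially non-flocculent, the bottoms are flat, and the suspensions start dilute and well mixed, so they should form an even, repeatable lawn. A deletion that impairs cell separation could behave differently, but I would probably see that as ragged curves and scatter among its four wells.

The glucose will mostly become ethanol and carbon dioxide, so limited oxygen should matter little during early growth in YPD, although it will restrict later growth on the ethanol. Gas bubbles or condensation on the seal could disturb readings, but these should show as jumps or drifting blanks. The seal limits water loss, and randomisation keeps any remaining edge effect from following one strain. None of these seems likely to manufacture a consistent difference in exponential growth.

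As a working estimate, I expect growth rates to agree within about 5% among wells from one culture and within 5 to 10% among independent cultures, with more scatter near the plateau. My sample size is three per strain, since the four wells share a culture. Optical density also depends on cell size and flattens at high density, so a changed plateau need not mean a changed cell count, and a small time shift with the same slope may just reflect the inoculum.

I will run the plate as planned. Where a strain's exponential slope differs from the parent's in all three cultures by clearly more than the scatter between cultures, I will report a real growth difference for that strain in static YPD at 30°C. Smaller gaps will go to the client as unresolved.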